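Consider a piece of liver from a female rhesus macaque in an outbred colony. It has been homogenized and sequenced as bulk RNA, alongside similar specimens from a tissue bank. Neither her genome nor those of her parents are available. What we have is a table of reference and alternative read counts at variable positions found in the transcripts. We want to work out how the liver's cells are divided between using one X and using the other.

Suppose a fraction p of cells use one X, and cells express a given gene about equally. At a heterozygous site, the expected reference fraction r is p if that X carries the reference allele, and 1 − p otherwise. Since phase is unknown, take x = max(r, 1 − r). With roughly normal noise, folding gives the density Normal(x; μ, σ) + Normal(x; 1 − μ, σ). Fit this by maximum likelihood to at least ten SNPs, with μ from 0.5 to 1.

The model's assumptions dictate the filters. Sites must be truly heterozygous, so demand ten reads for each allele. Genes should count once, so take their deepest SNP. Alleles must be equally detectable, so correct mapping bias and omit sites whose reference fraction averages outside 0.40–0.60 across specimens. One copy must be silent, so remove pseudoautosomal and escape regions. These appear as megabase bins averaging under about 0.65 in specimens provisionally at 0.70 or above. Reduce both numbers if skew is uncommon.

The decisive assumption is that nothing else unbalances the alleles. Let p be 0.5, but let a share c of a gene's transcripts come from a homozygous second animal. The commoner allele then has frequency (1 − c)/2 + c, which is 0.75 for an equal mixture. This can recur along the whole X and survive every filter above. Mixing is only one plausible explanation for the globally imbalanced samples found in archives, but it shows that a tight fit cannot identify p.

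X-inactivation leaves autosomes balanced, whereas a global effect does not. It follows that we must call, filter and fit the specimen's two autosomes of most similar size to the X in exactly the same way. Noise alone typically yields 0.50–0.60, which should be verified in the macaques. If either yields at least 0.60, an empirical threshold, discard the specimen.

Otherwise, μ approximates the larger cell fraction, although X-specific artifacts remain possible. Values below 0.60 are poorly resolved, and near-complete skew requires DNA genotypes because the minor allele vanishes from RNA.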